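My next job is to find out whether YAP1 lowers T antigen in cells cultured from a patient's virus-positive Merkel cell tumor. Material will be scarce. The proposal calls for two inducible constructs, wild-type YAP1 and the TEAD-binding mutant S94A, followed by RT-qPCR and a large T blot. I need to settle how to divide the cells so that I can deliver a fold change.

Two constructs would only tell me the gap between them. In MKL-1, S94A drives T antigen transcripts and large T protein upward while wild type drives them down, so that gap overstates repression. Nobody can yet tell me whether these patient cells do the same, which means I can't count on S94A sitting still.

I need a third share of cells for GFP in the same vector. I'll run replicates with and without 2 μg/mL doxycycline, take RNA and refeed on day 3, and blot on day 6. Each YAP1 construct gets its own comparison with induced GFP. If starting levels differ, I'll subtract GFP's log2(induced/uninduced) from each construct's. S94A still earns its share by testing whether any decrease requires TEAD binding.

Why does the mutant raise T antigen in MKL-1? That hasn't been worked out. Perhaps, unable to bind TEAD, it teams up with other activators. I need a neutral reference whatever the answer, so I'll split the cells three ways and deliver the fold change against GFP.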